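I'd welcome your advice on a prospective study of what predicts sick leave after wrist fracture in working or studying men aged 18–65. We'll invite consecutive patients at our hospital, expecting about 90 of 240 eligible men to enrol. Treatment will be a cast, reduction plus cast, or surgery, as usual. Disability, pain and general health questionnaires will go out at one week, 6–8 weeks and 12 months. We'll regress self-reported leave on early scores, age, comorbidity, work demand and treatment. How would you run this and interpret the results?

Enrolling 90 of 240 men could well give you a somewhat older sample, since young men are often harder to recruit. That could shift average leave, but your main question concerns associations, and age is already in the model. To overturn a strong predictor, participation would have to depend substantially on both that predictor and subsequent leave, beyond your covariates. That seems unlikely when men enrol before their outcome is known. Compare age and treatment with those of non-participants, and weight the descriptive estimates if they differ.

Your tools also carry assumptions. Arm disability questionnaires were developed for adults with upper-limb problems and rely on everyday tasks that these men perform, so they should transfer well. Ordinary regression assumes reasonably well-behaved residuals, whereas leave will be skewed, with zeros among students and desk workers. That is manageable: define leave as days unable to work or study, record modified duties separately, and use robust or bootstrap intervals, checking the result without students.

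Timing matters too. By 6–8 weeks many men will be back at work, so those scores describe recovery alongside leave. Only the one-week scores should count as early predictors, and you should note whether surgery came before or after them.

I would go ahead with the design. Prespecify about six to eight model terms, avoid entering several overlapping scores together, and collect leave dates at 6–8 weeks, following up those still absent. I would expect heavier work, more involved treatment and worse early pain and disability to accompany longer leave. Report extra days per meaningful score difference, and how much the scores add beyond work demand and treatment. Interpret these as prognostic associations, especially for surgery, which also reflects fracture severity. They could then help identify men who need early return-to-work support.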